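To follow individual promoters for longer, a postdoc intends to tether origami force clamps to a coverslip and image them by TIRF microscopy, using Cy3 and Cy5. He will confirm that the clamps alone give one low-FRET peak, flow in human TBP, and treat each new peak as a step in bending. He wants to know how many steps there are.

The plan needs a sample containing protein but no origami. In confocal measurements of diffusing clamps labelled with ATTO 532 and ATTO 647N, TBP brings up extra density at efficiencies of about 0.4–0.5. Neither clamps alone nor free duplexes with TBP show it, so his control would pass and he could still count an unsupported step. Whether this carries over to tethered clamps with cyanine dyes is unproven, but the same precaution is the place to start.

He should tether the identically labelled promoter as a plain duplex and image it with and without TBP, comparing whole histograms because different dyes can shift the peaks. A population found only on origami depends on the construct, although that does not rule out partial bending.

If one appears, he should let its area float in fits at several forces where the outer peaks are well separated. If the area holds within replicate error, he can fix it as a nuisance Gaussian and leave it out of the step count. Add the duplex before approving the imaging schedule.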